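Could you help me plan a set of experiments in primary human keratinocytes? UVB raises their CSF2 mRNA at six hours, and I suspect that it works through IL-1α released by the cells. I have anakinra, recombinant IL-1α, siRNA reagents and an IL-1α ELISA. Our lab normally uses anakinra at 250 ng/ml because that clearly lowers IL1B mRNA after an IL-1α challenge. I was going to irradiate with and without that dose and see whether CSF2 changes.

Choose the anakinra dose using CSF2 itself. Your usual dose was established on IL1B, and genes under the same receptor can differ greatly in how much ligand saturates them. If CSF2 is the more sensitive gene, it could remain fully induced even if IL-1α is essential. I cannot predict which is more sensitive in your cells, so measure that first.

1. Make serial dilutions of IL-1α and measure both transcripts at six hours. Continue until CSF2 is back at baseline, going below 1 pg/ml if necessary.

2. Work out how much inhibition you need. Anakinra at concentration B, with dissociation constant K in the same units, makes a ligand concentration L behave like L/(1 + B/K). That value must land near the bottom of the CSF2 curve. If exposure is a hundred times the saturating dose, for example, removing 99% of the activity achieves almost nothing. You can estimate what your usual dose leaves behind by reading the inhibited IL1B level off the IL1B curve.

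3. Test increasing anakinra concentrations against enough IL-1α to induce CSF2 fully and cover plausible release after UVB. Select one that holds CSF2 near baseline with normal viability. This step matters most.

4. Run sham-treated, irradiated and IL-1α-treated cells together, each with and without that concentration. If CSF2 stays high in the IL-1α plus anakinra wells, an unchanged UVB response is inconclusive, and you should report that a contribution from IL-1 has not been ruled out.

5. Check the answer with IL1A siRNA, using the ELISA on both lysates and supernatants. Neither low release nor partial knockdown guarantees that IL-1α is below saturation for CSF2.

If UVB induction persists unchanged while the recombinant control is blocked, you have support for independence from the IL-1 receptor under these conditions. If only the siRNA lowers it, consider insufficient blockade, an intracellular action of IL-1α, or an off-target effect.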